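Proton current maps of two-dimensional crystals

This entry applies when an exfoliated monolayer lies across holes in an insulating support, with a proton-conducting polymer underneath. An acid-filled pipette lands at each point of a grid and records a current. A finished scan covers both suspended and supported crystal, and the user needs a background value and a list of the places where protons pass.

Treating all supported pixels as blank can inflate the background and hide real transport.

1. Image wrinkles by atomic force microscopy after coating, because coating creates them.
2. Trace active lines along wrinkles to holes, including holes outside the scan. Protons can cross the crystal and follow the cavity beneath, probably through water.
3. Report connected lines separately, and investigate unconnected activity for leaks. Evidence for these channels is limited, so check each connection.
4. Take the blank from flat supported areas away from wrinkles and rims, because these have no route to the polymer.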